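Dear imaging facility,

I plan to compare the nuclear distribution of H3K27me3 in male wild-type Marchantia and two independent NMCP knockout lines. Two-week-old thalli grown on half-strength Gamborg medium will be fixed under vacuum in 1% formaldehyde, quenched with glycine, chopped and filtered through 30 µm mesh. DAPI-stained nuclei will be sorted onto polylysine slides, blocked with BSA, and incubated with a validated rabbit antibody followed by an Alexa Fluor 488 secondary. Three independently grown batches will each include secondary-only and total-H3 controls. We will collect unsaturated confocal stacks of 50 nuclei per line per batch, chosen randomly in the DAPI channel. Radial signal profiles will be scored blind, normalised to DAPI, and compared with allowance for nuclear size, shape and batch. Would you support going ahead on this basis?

My main question is whether losing NMCP could change the measured profile without moving H3K27me3. NMCP is a lamina-like protein, so mutant nuclei may differ in size or shape, and softer nuclei might flatten more on polylysine. That could distort a radial measurement. However, you fix the tissue before isolating nuclei, collect stacks that reveal flattening, and allow for size and shape in the comparison, so I think this risk is adequately covered.

Next I wonder about antibody access. DAPI enters compact chromatin more easily than an antibody does, so dividing by DAPI would not remove a difference in penetration between genotypes. A bright rim in wild type could then be mistaken for peripheral enrichment. Your total-H3 control faces much the same barrier and should expose such a gradient, while the secondary-only control will reveal background and residual autofluorescence. DAPI also favours AT-rich DNA, which might itself move in the mutants, but total H3 again provides an independent view of bulk chromatin.

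Could isolation select different nuclei from each line? Fragile mutant nuclei might break during chopping or sorting, although prior crosslinking makes serious loss less likely. A 30 µm mesh should comfortably pass Marchantia nuclei, and the thallus is largely haploid, with little of the endoreduplication that complicates many flowering plants. Choosing nuclei in the DAPI channel also prevents selection on the mark itself.

Finally, I consider genetic background. The sex chromosomes carry distinctive chromatin, so comparing males with females could mislead, but I read your description as using male material throughout. Two independent knockouts make an incidental mutation an unlikely explanation for any shared phenotype.

I would support going ahead as planned. I am fairly confident that the remaining risk of a preparation or staining artefact passing for redistribution is low, because the plausible sources are either limited by your procedure or visible in controls you already include.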